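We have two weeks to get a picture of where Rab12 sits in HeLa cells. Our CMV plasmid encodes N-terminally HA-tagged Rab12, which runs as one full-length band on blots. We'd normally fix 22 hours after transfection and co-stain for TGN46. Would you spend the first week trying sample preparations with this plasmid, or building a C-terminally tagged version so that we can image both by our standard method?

People often worry that a clipped-off tag will give a false pattern, but your single full-length band argues against that. More relevant is that you'll flood the cell with something that spends only part of its life on membranes. Whatever isn't attached spreads through the cell, and fixative locks it there, where it can outshine the structures of interest. With Rab12, you could see a featureless cytoplasm, blame the tag, and lose a week making a second construct that looks the same.

I'd work on the preparation. The cytosolic pool of overexpressed Rab12 can conceal its Golgi pool with HA at either end, and your present design is the safer one anyway, since Rabs are prenylated at the C-terminus.

Make a cold buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. Rinse the living cells twice, then permeabilize with 40 µg/mL digitonin in it for 5 minutes on ice. Wash out the cytosol with one rinse, 5 minutes in fivefold buffer and one more rinse. Now fix in 4% paraformaldehyde for 15 minutes and stain.

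Other groups have had uneven results, so use that first week to compare against unextracted and untransfected coverslips. You want HA on an undistorted Golgi, in transfected cells only. Increase the digitonin if a soluble GFP control stays put, and reduce it if organelles deform.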